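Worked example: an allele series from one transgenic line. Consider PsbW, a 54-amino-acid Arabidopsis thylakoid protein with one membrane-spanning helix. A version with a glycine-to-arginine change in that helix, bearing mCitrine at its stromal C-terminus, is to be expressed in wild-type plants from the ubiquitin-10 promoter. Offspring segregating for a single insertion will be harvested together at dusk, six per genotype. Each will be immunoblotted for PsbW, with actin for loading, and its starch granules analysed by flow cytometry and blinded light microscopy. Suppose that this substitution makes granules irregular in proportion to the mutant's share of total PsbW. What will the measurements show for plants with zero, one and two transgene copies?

The plants will form a graded series. Those with no transgene will have normal, smooth, lens-shaped granules, those with one copy will have moderately irregular granules, and those with two will be the most affected.

The immunoblot explains the order. All three genotypes will show native PsbW at about 6 kDa. Transgenic plants will also show the fusion at roughly 33 kDa, and relative to actin this band should be about twice as strong with two copies as with one. Because native PsbW is still being made, the mutant's share rises less than twofold. For illustration, if one copy supplies half as much protein as the native genes, and native levels hold steady, the shares will be zero, one third and one half. Irregularity will follow those shares.

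Under the microscope, the proportion of misshapen granules will rise with copy number. Flow cytometry should show a corresponding shift or broadening of the light-scatter distribution, although microscopy is the more direct measure of shape. Harvesting together at dusk gives plentiful starch at the same point in its daily cycle.

It is reasonable to wonder about the tag, since mCitrine is over four times the mass of PsbW. To flatten the series, it would have to keep the protein out of the membrane or block the contacts through which the substitution acts. Here it sits on the end that stays in the stroma, so it need not cross the thylakoid membrane, and it is away from the N-terminal targeting signals and outside the altered helix. A modest loss of insertion efficiency would weaken the effect in both transgenic classes while preserving their order, since they make the same fusion from the same locus.

The expected ranking for both mutant share and granule irregularity is therefore two copies, then one, then none.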